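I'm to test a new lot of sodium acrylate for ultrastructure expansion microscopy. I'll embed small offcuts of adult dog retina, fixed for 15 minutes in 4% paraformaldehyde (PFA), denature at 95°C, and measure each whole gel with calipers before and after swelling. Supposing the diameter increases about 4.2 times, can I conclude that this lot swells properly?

The fixation is very light, and lightly secured material can lose its finer structures in processing. Dog outer segments do, probably for want of membrane stabilisation. To image them I'd fix for 3 hours in 4% PFA and 24 hours in 2%, which keeps them in better shape at similar expansion.

They may well be ruined in these offcuts. But my calipers measure a polymer disc, whose diameter doesn't depend on whether microscopic membranes inside it are intact. I'll keep the 15 minutes and divide final diameter by initial diameter. A ratio near 4.2 will mean the lot gives the expected swelling.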